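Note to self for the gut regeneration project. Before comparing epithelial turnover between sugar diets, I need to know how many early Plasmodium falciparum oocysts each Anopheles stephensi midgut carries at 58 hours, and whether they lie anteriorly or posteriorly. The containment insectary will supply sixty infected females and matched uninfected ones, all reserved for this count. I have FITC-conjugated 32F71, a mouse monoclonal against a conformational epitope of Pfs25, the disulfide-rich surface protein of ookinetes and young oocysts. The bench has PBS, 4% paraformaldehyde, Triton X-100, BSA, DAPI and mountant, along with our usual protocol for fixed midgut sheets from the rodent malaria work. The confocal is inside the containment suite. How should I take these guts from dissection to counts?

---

The tempting route is the usual fixed-sheet protocol, so let's see what each step would do to this particular stain. Paraformaldehyde leaves disulfides intact, which sounds reassuring for Pfs25. But it also modifies lysines and crosslinks neighbouring proteins, and a monoclonal has only one folded patch to recognise. I don't know whether this patch survives, and success with rodent parasites doesn't tell us. If it fails, infected guts will look just like the uninfected controls, and we could spend all sixty recording false zeros.

Do we need fixation before staining, then? From mosquito biology, young oocysts sit outside the epithelium, beneath the basal lamina, and Pfs25 is on their surface. Antibody in the bath should reach them without crossing a cell membrane. The lamina could slow it, but is generally porous to proteins. The direct FITC label needs no secondary, and the confocal is within containment, so nothing forces early fixation.

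Triton would also open routes to parasites we don't want to count. At 58 hours, leftover blood meal may hold Pfs25-positive material from parasites that never crossed. Staining an intact, unpermeabilised gut should largely exclude those. Autofluorescence is less troubling, since the uninfected guts show it and real oocysts should have a stained rim around DNA.

I would therefore stain first and fix afterwards. Dissect into cold PBS inside containment, leaving the foregut end and Malpighian tubule junction as landmarks. Incubate intact guts with antibody in PBS and BSA for about an hour, cold and dark, then wash. Fix briefly, open lengthwise, rinse out the meal, finish fixing, add DAPI and mount flat, without Triton.

Take the first few infected and uninfected guts through to the microscope before committing the rest, checking them before and after fixation. Starting those a few hours early leaves time to adjust the incubation without shifting the main time point.

Then collect tiled stacks, count rounded basal parasites, and record each as a fraction of the distance from anterior to posterior. I'm fairly confident this order is the safer one, though epitope damage remains only a risk.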